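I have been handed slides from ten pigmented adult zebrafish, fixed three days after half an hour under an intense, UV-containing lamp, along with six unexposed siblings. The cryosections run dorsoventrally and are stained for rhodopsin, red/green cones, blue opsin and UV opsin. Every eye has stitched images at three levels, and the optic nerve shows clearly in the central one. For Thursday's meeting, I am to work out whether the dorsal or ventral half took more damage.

First I need to decide where one half ends. The nerve is easy to find, but it sits within the ventral half. Rod and red/green cone damage forms a narrow horizontal band that can lie dorsal to the nerve yet mostly ventral to the true middle. Splitting at the nerve could therefore give me the opposite answer for rods. Normalizing each side's length would leave that damage on the wrong side.

So my plan is as follows.

1. I will trace the whole arc from ventral to dorsal margin, call its length L, and divide it at L/2, noting the nerve only for reference.
2. For each subtype, I will record the ventral and dorsal lesion borders, a and b, along that trace. UV cone borders should be sharp. Rod loss is graded, so I will require at least a 50% drop in rhodopsin against matching positions in the siblings.
3. I will calculate ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)), each as a percentage of L/2.
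4. I will repeat this at matched anterior, central and posterior levels and compare halves within each fish. Subtypes stay separate, since UV and blue cone lesions may lean dorsally while rod lesions lean ventrally.
5. If severity matters too, I will count cells at set distances from the midpoint.
6. I will plot borders, midpoint and nerve on one axis and report the damage between the landmarks. Then I will shift the midpoint by my tracing error and recalculate, because a narrow band's ratio moves easily.

The pattern may differ with lamp, exposure or pigmentation, so our own traces must decide the direction. Even then, I will know where damage fell, which does not establish which cells are intrinsically more vulnerable.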